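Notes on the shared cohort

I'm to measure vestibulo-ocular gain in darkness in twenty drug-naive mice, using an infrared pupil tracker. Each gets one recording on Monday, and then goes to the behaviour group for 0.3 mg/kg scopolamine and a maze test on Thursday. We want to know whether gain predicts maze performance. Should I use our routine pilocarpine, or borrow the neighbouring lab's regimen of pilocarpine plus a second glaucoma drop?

Seeing an agonist and its antagonist in one protocol makes me pause, since a drug can't do much at a receptor that is already blocked. When mice are recorded under scopolamine, pilocarpine struggles to contract the muscarinic sphincter. That is why people also damp the adrenergic dilator with brimonidine/timolol, in every group.

But the blocker has to be in the animal during the recording. These mice will have had none by Monday, and they never return to my rig after Thursday's injection. Their sphincter receptors will be free, and a second drop would have no blockade to get around.

I'll use pilocarpine alone on the recorded eye, let the pupil narrow, calibrate and record as usual.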